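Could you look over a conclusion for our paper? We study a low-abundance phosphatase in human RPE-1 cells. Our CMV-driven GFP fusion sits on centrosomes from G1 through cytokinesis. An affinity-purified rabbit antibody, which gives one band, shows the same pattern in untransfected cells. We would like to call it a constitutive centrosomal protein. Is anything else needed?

Yes, you need to watch it at native expression. Surplus fusion can make a brief visitor look permanent, and even a single-band antibody might bind a similarly sized structural protein. Both errors give your pattern, so agreement settles nothing.

Knock mNeonGreen into the endogenous gene, confirm normal growth and division, and film through the cycle with red tubulin. If it is dim, use tandem mNeonGreen, never a stronger promoter. Trust a healthy line's timing, calling dark stages "not detectable." Cross-reaction remains conjecture until you stain depleted cells.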